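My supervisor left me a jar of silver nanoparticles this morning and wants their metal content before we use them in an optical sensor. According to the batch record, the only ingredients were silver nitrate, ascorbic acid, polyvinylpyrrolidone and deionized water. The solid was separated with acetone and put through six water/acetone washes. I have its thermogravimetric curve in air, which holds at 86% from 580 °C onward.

A plateau like this appears once the organics have burned and only heat-stable solids are left. When sodium borohydride is the reductant, those solids can include sodium borate carried down by acetone, making the silver figure too high. This batch was reduced with ascorbic acid, though, and I see no source of boron in the record. Any remaining reductant or its organic products will burn along with the coating. I can read the curve in the ordinary way, so I am recording 86% silver, or 8.6 mg per 10.0 mg of powder.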